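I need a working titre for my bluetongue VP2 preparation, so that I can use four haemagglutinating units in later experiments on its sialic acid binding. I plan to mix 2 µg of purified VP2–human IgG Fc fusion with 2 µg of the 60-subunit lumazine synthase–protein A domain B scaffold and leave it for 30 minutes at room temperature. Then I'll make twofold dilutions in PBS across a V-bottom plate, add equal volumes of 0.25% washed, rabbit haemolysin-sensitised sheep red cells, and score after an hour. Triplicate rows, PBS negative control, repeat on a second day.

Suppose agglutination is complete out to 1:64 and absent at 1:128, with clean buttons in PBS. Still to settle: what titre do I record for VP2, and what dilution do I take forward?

Your sample wells differ from the PBS wells by containing scaffold as well as VP2, so clean buttons only show that the cells don't agglutinate by themselves. Whatever the scaffold does will not cancel out.

On ordinary sheep cells I would expect it to do little. Yours, however, are coated with rabbit antibody. Haemolysin normally contains IgG as well as IgM, and protein A binds rabbit IgG strongly. A particle carrying 60 B domains can therefore bridge these cells without any VP2.

That would be harmless if the fusion occupied nearly all the domains, but it can't. Roughly, 2 µg of scaffold at 25 kDa per subunit supplies 80 pmol of domains, while 2 µg of fusion at 270 kDa per dimer supplies 7 pmol of Fc. Even with two domains bound per Fc, most remain free. At 1:64 you would still have, roughly, thousands of particles per red cell, so this could readily account for the entire endpoint. Your repeats would simply reproduce it.

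Don't record a VP2 titre from this plate. The arithmetic gives 64, with four units at 1:16, but that agglutination is likely to be substantially or wholly due to protein A binding the haemolysin, and it could persist when sialic acid is removed. Repeat with washed, unsensitised sheep cells, including scaffold alone and scaffold loaded with an irrelevant Fc protein, and confirm that neuraminidase treatment of the cells removes the activity. If those controls behave, take forward a dilution four times as concentrated as the new endpoint.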